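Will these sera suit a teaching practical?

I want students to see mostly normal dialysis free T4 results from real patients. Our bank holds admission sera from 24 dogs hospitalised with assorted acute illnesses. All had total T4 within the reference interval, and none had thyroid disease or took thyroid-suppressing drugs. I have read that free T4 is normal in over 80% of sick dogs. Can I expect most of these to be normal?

Yes, go ahead. That figure becomes too optimistic when dogs are selected for low total T4, where the normal share can be anywhere from about two fifths to nearly all. Your dogs all had normal total T4, and such dogs almost always have normal free T4, so no downward adjustment is needed.

Thaw the sera once and use the reference interval for your laboratory's kit. Findings vary between laboratories, so check a few spare aliquots before class, as you would for any practical.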